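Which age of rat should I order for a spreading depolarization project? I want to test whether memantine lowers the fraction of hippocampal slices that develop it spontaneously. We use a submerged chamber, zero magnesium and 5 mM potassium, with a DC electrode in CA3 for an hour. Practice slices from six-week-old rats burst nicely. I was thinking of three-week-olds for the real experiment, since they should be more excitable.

Order mice, and perfuse both faces of the slice. Submerged rat slices rarely if ever develop spreading depolarization in that solution, even at three weeks with two-sided flow, so memantine would have almost nothing to prevent. With mice, expect it in roughly 80% of slices given two-sided flow, but only 20% given top flow alone.

If rats are essential, use a true interface chamber, or study seizure-like events, which about three quarters of submerged slices produce. These estimates come mainly from one laboratory, so confirm your untreated rate before adding drug.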